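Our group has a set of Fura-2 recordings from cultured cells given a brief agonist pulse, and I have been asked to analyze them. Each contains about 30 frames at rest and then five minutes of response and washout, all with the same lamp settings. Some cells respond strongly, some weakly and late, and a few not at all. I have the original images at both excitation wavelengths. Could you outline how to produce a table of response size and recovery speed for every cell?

A quick table made by subtracting a fixed resting ratio could misstate both quantities, especially recovery speed and the size of your weak, late responses. The 340 and 380 nm signals need not fade together, so their ratio may slide over time. A slide of just 0.0002 units per second amounts to 0.06 in five minutes. Downward movement shrinks peaks and hastens apparent recovery, while upward movement inflates and prolongs responses. You have to measure its size and direction in each recording.

First, register the images, remove background from both channels, and compute the ratios. Average over the area occupied by cells to get a low-noise trace.

Second, fit that trace's pre-stimulus portion with D(t) = a·exp(−bt), permitting positive or negative b. This choice of frames matters most. Resist including the last ones to steady the fit, since calcium has often not returned to rest and you would be removing biology.

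Third, carry D forward to the end and convert each cell's ratio to Rc(t) = R(t)·D(0)/D(t). You can skip this conversion if the whole projected change is trivial compared with your weakest response.

Fourth, average each cell's corrected resting points, dropping any beyond two standard deviations, and subtract that value.

Fifth, find the peak A and its time tp, then fit A·exp[−(t − tp)/τ] to the falling phase. Tabulate A, τ, the rate constant 1/τ, and the initial recovery rate A/τ. The model is approximate, so look at the residuals. An offset may capture a plateau, but cannot stand in for drift removal.

Finally, test the result. Resting segments should be horizontal, and your silent cells should remain so until the last frame. Move b through its uncertainty range and note the changes in A and τ. Be skeptical of slow decays in faint or barely responding cells. Where a baseline is very short or spontaneously active, record again with a longer, quiet one.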